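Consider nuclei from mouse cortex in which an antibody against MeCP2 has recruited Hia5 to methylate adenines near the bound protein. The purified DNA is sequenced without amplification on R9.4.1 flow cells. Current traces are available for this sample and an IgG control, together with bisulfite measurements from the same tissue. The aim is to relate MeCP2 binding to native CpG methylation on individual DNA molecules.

The analysis follows from how the signal forms.

1. The current depends on several neighbouring bases at once. A CpG beside 6mA therefore produces a different trace from the same CpG beside ordinary adenine.

2. Hia5 concentrates 6mA around binding sites, so the CpG caller must tolerate altered traces precisely where the question lies. Megalodon's all-context model reports both marks but loses much of its CpG accuracy there, possibly because its network finds the combined patterns unfamiliar. The hidden Markov model callers Nanopolish and nanoHiMe lose little, even though Nanopolish has no model of 6mA. Choosing one of them matters most.

3. These callers need signal tied to reference sequence. Basecall with Guppy's standard high-accuracy model and align with minimap2. For Nanopolish, run `nanopolish index` and then `nanopolish call-methylation`.

4. Each CpG, or tight cluster of CpGs, receives LLR = ln[P(signal | methylated) / P(signal | unmethylated)]. Values near zero decide nothing. Let M count calls at LLR ≥ 1.5 and U count calls at LLR ≤ −1.5. The methylation fraction is M / (M + U).

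5. Short stretches give weak evidence of 6mA, so score it separately across about 50 bp. Prefer nanoHiMe, which classifies windows without resolving single adenines. Window averages of Megalodon's adenine probabilities are an alternative.

6. Some labelling is nonspecific. At each candidate threshold, divide the fraction of positive windows within peaks in the antibody sample by that in IgG. Balance this ratio against sensitivity, starting from a stringent nanoHiMe LLR of 32.

7. Both marks belong to one molecule, so combine them by read identifier and position.

8. Global averages dilute local errors. Compare CpG fractions with bisulfite inside and outside labelled regions, using correlation and mean signed difference.

The evidence is limited to one Megalodon model and says nothing about R10, Dorado, Remora or CpG-specific networks. To assess another caller, sequence amplified DNA given no enzyme, M.SssI, Hia5 or both, and compare CpG accuracy with and without 6mA.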